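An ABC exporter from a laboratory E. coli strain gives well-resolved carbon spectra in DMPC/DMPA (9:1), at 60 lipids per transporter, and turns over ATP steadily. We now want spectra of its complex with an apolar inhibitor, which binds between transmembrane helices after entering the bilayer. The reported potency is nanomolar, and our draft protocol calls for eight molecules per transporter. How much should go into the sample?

A measured ATPase rate averages over free and inhibited transporters. Their proportions depend on how much drug reaches the pocket from the bilayer interior.

With R inhibitors and L lipids per protein, complete incorporation gives a mole fraction of R/(R + L). If only a fraction f enters, this becomes fR/(fR + L), neglecting protein-bound drug. Equal exposure therefore requires a dose proportional to 1/f, which nanomolar potency elsewhere does not reveal.

DMPC/DMPA can demand roughly thirty times more compound than POPE/POPG, so provisionally expect near-control activity at eight equivalents. Support for that size is limited, and penetration is an unproven explanation, so measure the dose.

Reconstitute in both your mixture and POPE/POPG (4:1) at L = 60. Titrate R from 1 to at least 300, preincubate for an hour at room temperature, and normalize to each solvent control.

Maximum loading is 12% at R = 8 but 83% at R = 300, where aggregation or membrane disruption could mimic inhibition. Hence choose the lipids that work at low R. Confirm basal activity and the spectral fingerprint, then record a fresh drug-free reference and the complex at the verified dose.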